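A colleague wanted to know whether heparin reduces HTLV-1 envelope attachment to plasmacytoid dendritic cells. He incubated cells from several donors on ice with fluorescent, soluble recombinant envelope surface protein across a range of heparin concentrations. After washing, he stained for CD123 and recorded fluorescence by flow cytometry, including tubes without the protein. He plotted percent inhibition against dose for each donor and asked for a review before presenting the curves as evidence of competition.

Start by identifying what was offered to the cells, because that decides whether the usual reading holds. Here it was a soluble protein, freely accessible to heparin, and his analysis is appropriate.

The reading becomes unreliable when HTLV-1 is presented on intact infected cells or in isolated viral biofilm. The surrounding matrix appears to shelter virions, and heparin may link it to dendritic cells, increasing the response it was meant to block. His tubes contain neither infected cells nor matrix, so he can finish in the standard way.

1. Gate on live, single CD123-positive cells, using the same gates at every dose.
2. Take the median fluorescence of the envelope label in each tube, and subtract the value from that donor's no-protein tube.
3. Confirm that binding without heparin stands clearly above background, and that protein concentration, cell number, incubation time and washes were the same throughout.
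4. Calculate percent inhibition as 100 × (1 − corrected fluorescence with heparin / corrected fluorescence without heparin).
5. Plot inhibition against the logarithm of heparin concentration for each donor. Fit a half-maximal concentration only if the doses define both ends of the curve.
6. Average technical replicates, then summarize across donors, treating each donor as one independent observation.

A dose-dependent loss of fluorescence can be reported as heparin competing with attachment of the soluble envelope protein. He should state the protein concentration, since the apparent potency of a competitor can depend on it. He does not need conjugate counts, transwells or biofilm preparations to support this claim, because those address a form of the virus absent from his experiment. The curves can be presented as planned, with the legend naming the recombinant protein as the ligand.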